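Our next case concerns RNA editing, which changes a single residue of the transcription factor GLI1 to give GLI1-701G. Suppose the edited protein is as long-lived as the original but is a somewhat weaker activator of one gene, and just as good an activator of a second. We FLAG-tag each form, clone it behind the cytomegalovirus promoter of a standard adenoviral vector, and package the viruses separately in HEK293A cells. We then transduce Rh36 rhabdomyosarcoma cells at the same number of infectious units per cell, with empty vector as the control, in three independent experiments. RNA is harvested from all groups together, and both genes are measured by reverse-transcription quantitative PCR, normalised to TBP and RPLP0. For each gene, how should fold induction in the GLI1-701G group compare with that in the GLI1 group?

I need to work out whether equal infectious units will give comparable amounts of the two proteins. The viruses are packaged separately, so their yields may differ, but matching on infectious titre corrects for that. They share a capsid, promoter and tag, and the proteins are equally stable. Titration error could still shift one stock relative to the other, though it would tend to move both target genes together. An anti-FLAG blot would show whether any mismatch is large enough to matter.

Could the cells edit the unedited construct and erase the distinction? Editing by ADAR needs a double-stranded structure around the site, commonly formed with intronic sequence that a cDNA lacks. It would also have to convert a large share of an abundant transcript, so I think that is unlikely. The 701G form is encoded in the vector DNA and needs no editing.

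I also wonder about saturation, since the cytomegalovirus promoter is strong. If both proteins drove the first gene to its maximum, a modest difference would shrink. But a weaker activator need not catch up simply because its binding sites are full, as it can still recruit the transcription machinery less effectively. Nothing given suggests that the gene has reached a ceiling, so I would keep a lower viral dose as a check if the gap looks unexpectedly small. General responses to adenovirus are shared with the empty vector, and both fold inductions use that same denominator.

I therefore expect the first gene to be induced by both forms, but somewhat less by GLI1-701G than by GLI1. The second gene should show about the same fold induction with both, within experimental error.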